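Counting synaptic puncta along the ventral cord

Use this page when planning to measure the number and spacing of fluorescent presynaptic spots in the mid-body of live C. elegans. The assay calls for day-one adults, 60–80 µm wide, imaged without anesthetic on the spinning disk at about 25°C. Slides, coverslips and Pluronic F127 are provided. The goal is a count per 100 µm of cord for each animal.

A count from worms simply embedded in F127 can miss puncta or include them twice. Adults crawl about 100 µm per five seconds in the set gel, and about 25 µm with 40 µm spacers.

1. Chill 30% w/v F127 with 30 µm polystyrene beads to 4°C, so that it flows.

2. Put worms on a slide in 10 µL of buffer. Ring the drop and coat a coverslip with suspension, because compression in buffer alone holds poorly.

3. Press the coverslip evenly onto one bead layer within two minutes, and let it gel at room temperature. This is the crucial step, leaving 1–2 µm of mid-body and tail motion per five seconds, although the nose escapes.

4. Run short time-lapses with and without compression, because other labs' experience is mixed. Choose a stack duration over which puncta move less than the smallest spot or gap you must resolve.

5. Collect your stacks in about ten minutes to spare the animals, then remove the coverslip and wash them free with buffer.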